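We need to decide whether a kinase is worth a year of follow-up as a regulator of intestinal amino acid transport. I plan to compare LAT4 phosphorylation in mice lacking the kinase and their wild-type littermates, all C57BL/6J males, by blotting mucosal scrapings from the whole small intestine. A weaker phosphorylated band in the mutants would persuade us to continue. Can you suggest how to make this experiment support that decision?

Your decision needs intact LAT4 in both genotypes. Experience at the bench is that scrapings can contain transporter too degraded to blot, so a faint band might tell you nothing about the kinase. Switch to washed villi detached with cold EDTA. They take more time and tissue, but give blots you can quantify.

Have protease and phosphatase inhibitors ready for collection and lysis, and make all PBS free of calcium and magnesium.

1. At room temperature, cut along the intestine and gently clean out contents and mucus, sparing the mucosa. Carry out the remaining isolation at 0–4°C.
2. Divide it into 1–2 cm segments. Shake these hard for 10 seconds in each of three 20 mL changes of PBS.
3. Transfer them to 2 mM EDTA in PBS, turn slowly for 30 minutes and throw away the solution.
4. Collect one supernatant after five gentle inversions in 20 mL PBS, and another after 15 vigorous inversions in a fresh portion. Keep whichever contain villi.
5. Sediment the villi at 1,500 rpm for five minutes, resuspend in PBS and sediment again at 1,000 rpm for three.
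6. Add 200 µL of buffer containing 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. Sonicate for five seconds, twice.
7. Centrifuge for 15 minutes at 2,000 × g, then take the supernatant to about 100,000 × g for an hour.
8. Suspend the membrane pellet in 30 µL of the mannitol buffer, snap-freeze it and store at −80°C.
9. Before electrophoresis, give 15 µg protein 20 minutes in reducing Laemmli buffer at room temperature.

Validate the antibodies with LAT4 knockout tissue. Compare genotypes using (phosphorylated LAT4/actin)/(total LAT4/actin), so that less transporter is not mistaken for less phosphorylation. Base your follow-up decision on that ratio in villus membranes.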